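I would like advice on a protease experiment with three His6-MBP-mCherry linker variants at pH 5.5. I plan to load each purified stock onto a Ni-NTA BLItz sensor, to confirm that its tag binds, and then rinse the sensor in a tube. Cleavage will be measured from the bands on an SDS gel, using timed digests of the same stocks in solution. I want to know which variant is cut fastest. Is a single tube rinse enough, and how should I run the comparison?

Yes, a single rinse is enough, and your plan can go ahead.

The washes need special care when a falling sensor signal is the measure of proteolysis. With these fusions on Ni-NTA near pH 5.5, signal falls during a first tube wash and stops falling in a following drop. Washed-off substrate can then be mistaken for cleavage, and using the first wash as background overestimates drift during the reaction.

Your cleavage measurement comes from a gel of solution digests. The sensor only has to show binding, which you read during loading. Whatever leaves it afterward, and for whatever reason, never enters your cleavage calculation.

1. Take a sensor baseline in buffer, load each stock, and look for a clear binding rise. Rinse in the tube as planned. A moderate decline there is no reason to reject a stock.
2. Set up the three digests with equal substrate concentrations, the same amount of protease, and the same buffer and temperature, so that the linker is the only difference.
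3. Include a tube without enzyme for each variant. This reveals fragments already in the stock and any breakdown during incubation.
4. Remove equal samples at time zero and at several later times, including early ones. Stop each immediately by heating in SDS sample buffer.
5. Run and stain the gels, keeping the bands within the linear range of your imaging. Check that products of the expected sizes appear as the full-length band fades.
6. Calculate the fraction cleaved as one minus the intact band's intensity divided by its intensity at time zero. Confirm that the intact band stays steady without enzyme.
7. Plot that fraction against time, and repeat with independent digests to see whether the differences exceed the scatter.

Keep your ordinary tube rinse, and rank the variants by the early slopes of the gel time courses.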